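A tagged molecule can pass one test and fail another, because the tag obstructs only some interactions.

A Toxoplasma kinase carrying a large fluorescent degradation tag still supports parasite growth well enough for its removal to show. Gliding, however, is already impaired, probably by the bulk, so removing the kinase seems to make no difference there.

Likewise, the A2A adenosine receptor binds blockers normally with a large purification tag on its inner tail. Yet it needs far more activator to signal, probably because the tag hinders its G protein partner.

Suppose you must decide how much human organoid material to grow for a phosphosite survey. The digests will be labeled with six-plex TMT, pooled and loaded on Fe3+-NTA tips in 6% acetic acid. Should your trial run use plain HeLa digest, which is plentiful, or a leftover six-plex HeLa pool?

The parts match as follows.

- The carrier is a peptide instead of a kinase or receptor.
- The attachment is TMT.
- The reassuring feature is an unmodified phosphate.
- The vulnerable function is retention on the tip.

Plain digest would probably flatter the method, and you would grow too little. TMT-labeled phosphopeptides are known to leak through Fe3+-NTA and TiO2 under conditions that hold unlabeled ones.

Use the leftover pool. Since this tag cannot be shrunk or relocated, adjust the buffer: load in aqueous 0.5% acetic acid, about pH 3. Measure recovery with labeled standards added before and after enrichment, then multiply your usual input by unlabeled recovery divided by labeled recovery.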